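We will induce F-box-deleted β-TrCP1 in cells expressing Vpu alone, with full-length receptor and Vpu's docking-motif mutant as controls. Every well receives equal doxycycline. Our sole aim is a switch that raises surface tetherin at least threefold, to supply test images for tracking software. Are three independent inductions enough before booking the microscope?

Doxycycline side effects might be the first objection, but the controls get the same dose. More interesting is that the fragment and the mutation disable one site. Two such treatments can agree by excluding any partner of that site, which misleads whenever the agreement is credited to a particular partner. For Vpu they establish only motif dependence. Reports on its need for β-TrCP conflict, and surviving knockdown proves no independence, so anyone claiming a mechanism should check their cells by double knockout and add-back, with the mutant alongside.

You, however, want only test images. The fragment may well displace something besides the ligase, but a threefold rise serves your software equally well either way.

Go ahead with three inductions on separate days, using the controls listed. Calculate the rise for each, and book the microscope if all three clear your threshold. Describe the switch as a motif-binding receptor fragment.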